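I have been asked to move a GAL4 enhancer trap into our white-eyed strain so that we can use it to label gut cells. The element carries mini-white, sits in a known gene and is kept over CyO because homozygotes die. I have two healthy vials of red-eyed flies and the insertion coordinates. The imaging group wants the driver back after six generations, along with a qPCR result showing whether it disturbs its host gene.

What would I actually be selecting? Pigment only tells me that mini-white is somewhere. If this chromosome carries an unlisted element too, passage through females without CyO can split them. The driver alone might give orange eyes, so by favouring red I could hand over the wrong insertion. Dead homozygotes would not reassure me, as both elements could be lethal.

So every shade gets its own vial as soon as it appears, judged each generation among females of equal age. Once they have laid, I will test the founders with an element primer paired with a host-gene primer. I also need element-internal and genomic reactions, plus DNA from both starting strains. That junction band decides which line continues. When its carriers give just one shade, I will retest it.

Only then is qPCR against siblings worthwhile. The real driver might lower the transcript modestly, and a wrong line could even show an increase.

I don't know how often stocks hide extras. Ruling out a close neighbour would take a copy-number assay.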